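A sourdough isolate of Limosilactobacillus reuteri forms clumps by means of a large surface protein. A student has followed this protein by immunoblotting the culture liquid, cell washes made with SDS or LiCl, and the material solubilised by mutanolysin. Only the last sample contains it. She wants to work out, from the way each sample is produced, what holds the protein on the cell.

Start by dividing the exported protein into four pools. Let F be free protein, W be washable protein, T be protein held non-covalently or trapped too firmly to wash out, and C be covalently anchored protein.

The culture liquid reports F. Each wash reports some part of W. Digesting unwashed cells removes the support for everything in the wall, so ideally:

Digest signal = W + T + C.

Her blank lanes make F and W roughly zero, leaving T + C. No measurement separates those terms, and C = 0 fits perfectly. This is why cells without sortase can yield her pattern. How often T dominates is not established, so she must test it by eliminating C. The procedure follows from that.

1. Set C to zero with a sorting-motif mutation or deletion of all sortases. Removing just the housekeeping enzyme may leave a pilus sortase working. Add a strain without the target to establish that the signal is specific.

2. Measure F in each strain's medium. Sample W in separate aliquots with 0.5% SDS (25 °C, 90 minutes) and 1 M LiCl (42 °C, one hour), which reach different proteins, beside a buffer control. Digest another aliquot with mutanolysin in 0.5 M sucrose containing protease inhibitors.

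3. Put the lanes on one scale, using cell equivalents = optical density × culture volume. Verify that the washes can detect W by following a known non-covalently bound protein.

4. Look across all fractions for the protein that would have entered C. If the mutant gains F or W, anchoring that depends on sortase or the motif is supported. Its digest may remain strong because W and T still contribute.

5. If nothing changes, either C was always zero or that protein now enters T. Distinguish these by boiling purified wild-type walls in SDS and testing retention, or by identifying the peptidoglycan-linked peptide through mass spectrometry, which alone observes the bond.

Until then, she can claim tight wall association, compatible with either sortase anchoring or strong non-covalent retention.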